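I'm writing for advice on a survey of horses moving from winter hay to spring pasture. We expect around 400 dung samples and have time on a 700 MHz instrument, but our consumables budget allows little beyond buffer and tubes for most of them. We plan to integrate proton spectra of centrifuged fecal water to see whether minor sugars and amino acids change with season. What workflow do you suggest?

Set aside money for some 3 kDa filters. Rat and chicken fecal water carries an uneven broad background that inflates small integrals and is largely removed by ultrafiltration. You should check for it in horses.

Compare early spectra on a common scale at 1–5 ppm. With sharp TSP and all baselines flat at zero, integrate normally. Otherwise, run filtered and unfiltered halves of a few samples, plus filtered buffer, with identical settings. Prewash filters ten times (500 μL water, 14,000 × g, 5 minutes), then spin 350 μL of sample (14,000 × g, 30 minutes, 4 °C). If filtrates or buffer are distorted, review phasing, water suppression and filters.

If only unfiltered halves show background or wide TSP, filtering everything is best. If that is unaffordable, subtract from each point the minimum within 175 Hz on either side. Then subtract the mean of the corrected spectrum's first sixteenth, which should contain no signals. This usually lowers concentrations, and a tidy baseline doesn't prove them right. Report only seasonal changes that persist at nearby widths and in filtered aliquots.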